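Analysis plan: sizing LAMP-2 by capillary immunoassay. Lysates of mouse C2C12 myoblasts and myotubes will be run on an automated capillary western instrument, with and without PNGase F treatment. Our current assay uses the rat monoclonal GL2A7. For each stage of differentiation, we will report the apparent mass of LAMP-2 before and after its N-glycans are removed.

Sizing the digested protein requires an antibody validated on deglycosylated LAMP-2. We expect GL2A7 to lose recognition after PNGase F, giving a flat trace where the core peak should be. We will therefore test an antibody against the unglycosylated cytoplasmic tail, matched to the isoform these cells express, and use it for sizing if it detects the product. Evidence for the signal loss is limited and differs between labs, so our first run will include mock-treated and digested lysate with both antibodies. A peak retained only by the tail antibody will confirm lost recognition.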